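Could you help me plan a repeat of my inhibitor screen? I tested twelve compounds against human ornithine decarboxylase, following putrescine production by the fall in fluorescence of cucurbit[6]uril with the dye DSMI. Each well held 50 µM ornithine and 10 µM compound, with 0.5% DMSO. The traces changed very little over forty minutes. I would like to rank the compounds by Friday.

Most people would first normalise to matched vehicle wells, but that cannot recover lost signal. DMSO competes with DSMI for cucurbit[6]uril, halving fluorescence near 0.056%. Your 0.5% leaves roughly a tenth, so even active enzyme looks flat.

Keep DMSO at or below about 0.005% at detection, confirming this thinly documented limit with an enzyme-free titration. Use aqueous stocks where possible. Otherwise, run reactions without reporter, dilute timed aliquots 100-fold into it and read promptly. That leaves at most 0.5 µM putrescine, so first check detectability using standards with matched substrate and solvent.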